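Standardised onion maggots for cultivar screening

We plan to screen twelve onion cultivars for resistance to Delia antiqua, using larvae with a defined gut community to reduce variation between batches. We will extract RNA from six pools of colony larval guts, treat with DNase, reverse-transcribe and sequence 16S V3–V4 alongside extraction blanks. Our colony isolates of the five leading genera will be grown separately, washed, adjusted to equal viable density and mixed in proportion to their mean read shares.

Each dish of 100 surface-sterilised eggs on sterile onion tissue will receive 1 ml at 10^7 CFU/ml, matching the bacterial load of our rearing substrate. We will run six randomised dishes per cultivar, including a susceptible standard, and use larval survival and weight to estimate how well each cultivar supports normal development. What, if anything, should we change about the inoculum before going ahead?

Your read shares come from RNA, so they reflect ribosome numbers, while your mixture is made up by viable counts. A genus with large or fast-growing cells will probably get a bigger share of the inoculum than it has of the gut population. Could that excess change how the larvae fare? Hatchlings will meet something close to what you applied, with no resident community to restrain it, so you cannot count on later growth to restore the balance. A strain that is harmless among its usual neighbours might crowd out useful partners or injure larvae when it dominates. Small or dead larvae are also your measure of resistance, so a poor recipe could make an onion look resistant in all six dishes. Matching the total bacterial load does not protect you from this.

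I would keep the dose, but extract DNA from the same six gut pools and set the recipe from its 16S shares. DNA has its own biases from gene copy number and dead cells, but it does not weight cells by their ribosome content. Labs get mixed results when comparing the two profiles, so check the recipe in your colony. On the susceptible standard, compare survival and weight with naturally colonised and germ-free larvae, and start the screen once your mixture performs like the natural community.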